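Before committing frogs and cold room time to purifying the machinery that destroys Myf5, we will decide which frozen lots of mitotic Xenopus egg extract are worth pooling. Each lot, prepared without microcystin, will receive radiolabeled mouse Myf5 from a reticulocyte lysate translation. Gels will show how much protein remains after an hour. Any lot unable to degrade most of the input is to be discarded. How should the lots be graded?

Untreated lysate-made Myf5 understates what mitotic egg extract can degrade, so it could condemn good lots.

1. Split one translation three ways, so the starting material is identical. Leave one portion untreated.
2. Give another enough agarose-bound alkaline phosphatase to collapse Myf5 to its fastest band in 30 minutes at 37°C. This increases subsequent degradation.
3. Incubate the third likewise with plain beads, to expose handling effects.
4. Desalt each into 20 mM Tris-HCl, pH 7.5, to remove beads and free label.
5. Add 2 µL to 18 µL of extract at 25°C and sample from zero through one hour. Divide summed Myf5 bands by their starting total, because shifted protein still counts.
6. Repeat, since preparations vary, and record all three endpoints.

A new member might ask, "Do we know why the treatment helps?"

Not for certain. Phosphates acquired during translation probably hurry Myf5 toward a stable, heavily phosphorylated form, though treatment might instead weaken kinases carried over from the lysate. Either way, keep any lot that degrades most of the treated protein.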